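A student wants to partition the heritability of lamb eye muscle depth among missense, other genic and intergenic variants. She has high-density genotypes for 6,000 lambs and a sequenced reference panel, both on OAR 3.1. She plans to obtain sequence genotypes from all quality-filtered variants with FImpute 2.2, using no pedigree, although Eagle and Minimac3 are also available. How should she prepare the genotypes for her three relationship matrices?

1. What threatens the matrices?

FImpute can abort all of chromosome 10. Omitting 70–74 Mb, a possibly misassembled stretch, lets it finish.

2. Would switching programs cost anything?

Yes. Minimac3 finishes but imputes that stretch badly. Requiring R² above 0.4 loses about two-thirds of missense and a third of intergenic variants, thinning her categories unequally.

3. What should she do?

She should use FImpute, declare that gap, and cross-validate on masked sequenced animals withheld from the reference. Other 1-Mb windows with true-versus-imputed correlations below roughly 0.7 should be retained and flagged.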